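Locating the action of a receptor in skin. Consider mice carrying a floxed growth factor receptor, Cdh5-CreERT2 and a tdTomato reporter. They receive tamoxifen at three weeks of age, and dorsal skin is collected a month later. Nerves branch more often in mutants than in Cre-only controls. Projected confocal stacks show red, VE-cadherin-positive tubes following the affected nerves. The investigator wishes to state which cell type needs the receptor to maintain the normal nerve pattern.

A tube that follows a nerve may actually enclose it. Perineurial cells form such sleeves and express enough VE-cadherin to be recombined by Cdh5-CreERT2. Neither shape nor VE-cadherin staining therefore identifies a vessel.

Counterstain for CD31, neurofilament and S100β, and examine thick bundles plane by plane. Perineurium lacks CD31 and surrounds axons and Schwann cells. Then sort tdTomato-positive cells and determine whether the Krt19-positive, Pecam1-negative population expresses the receptor and loses it after induction.

If so, attribution requires a second driver. Delete with Krt19-CreERT, which spares skin vessels, and compare branch points per reporter-positive nerve structure against reporter-bearing controls. Match hair cycle stages, since nerves remodel with the cycle, and inspect follicles, which also recombine. Excess branching supports a perineurial role, whereas normal branching is inconclusive because deletion is sparse. An endothelial assignment needs a driver shown to spare perineurium.

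Perineurial receptor loss can change branching, although the evidence is limited to Alk1. Pending these tests, the receptor is said to be required in Cdh5-expressing cells, including endothelium and perineurium.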